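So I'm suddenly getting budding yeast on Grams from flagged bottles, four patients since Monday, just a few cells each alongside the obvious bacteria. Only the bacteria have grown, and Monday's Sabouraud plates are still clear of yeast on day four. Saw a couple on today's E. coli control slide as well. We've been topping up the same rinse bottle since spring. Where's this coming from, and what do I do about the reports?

The rinse bottle is the likeliest source. Yeast on your E. coli control points to the staining process, and topping up lets it persist. A contaminated stain is next, followed by slides or oil.

1. Set the bottle aside, and use a new one with fresh sterile water.
2. Stain two smears from a fresh E. coli culture, one with each rinse. Yeast only with the old rinse identifies the source. Examining its centrifuged deposit helps too, as dead yeast stains but won't grow.
3. If both show yeast, switch to unopened stains, slides and oil, and check the control culture.
4. Once controls are clean, make new smears from all four patients' bottles, since the old slides will keep their yeast.

Tell the microbiologist now, and ring the teams today if yeast was reported, because patients may be receiving antifungals or facing line removal. Say it is probably artefact, with confirmation pending. If the new smears are clear, amend to "Yeast previously reported is attributed to staining contamination; no yeast isolated to date." The bacterial results stand.

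Finish incubating the Sabouraud plates. Treat any yeast that persists on clean staining or grows as real, and reculture on selective fungal agar.

Log the incident, review other Grams since before Monday, and replace topping up with clean, dated bottles.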